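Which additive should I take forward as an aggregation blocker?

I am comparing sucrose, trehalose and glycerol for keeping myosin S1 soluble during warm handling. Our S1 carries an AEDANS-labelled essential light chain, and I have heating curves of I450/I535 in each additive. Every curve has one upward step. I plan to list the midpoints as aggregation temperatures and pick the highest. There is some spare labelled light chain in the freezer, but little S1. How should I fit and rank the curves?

Best answer: That table could rank the additives by how well they keep the light chain attached, while claiming to rank protection against aggregation. Your ratio rises when emission moves blue, and AEDANS can be bluer on free light chain than on bound light chain. No aggregate is needed.

Thaw the spare chain and compare its unheated spectrum with that of labelled S1 in each additive, exciting at 365 nm. This matters most, since the direction of the difference rests on limited spectra and may vary with your site. A higher ratio for free chain makes release a likely source of the step, whereas identical spectra exclude release as the sole cause. Also heat the free chain to check that it has no step of its own.

Then normalize and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], with midpoint T0.5 and width d. If an equal mass of αB-crystallin delays turbidity but leaves T0.5 alone, the midpoint is not an aggregation temperature. Spend your remaining S1 on light scattering at one fixed heating rate, and choose the additive from that.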